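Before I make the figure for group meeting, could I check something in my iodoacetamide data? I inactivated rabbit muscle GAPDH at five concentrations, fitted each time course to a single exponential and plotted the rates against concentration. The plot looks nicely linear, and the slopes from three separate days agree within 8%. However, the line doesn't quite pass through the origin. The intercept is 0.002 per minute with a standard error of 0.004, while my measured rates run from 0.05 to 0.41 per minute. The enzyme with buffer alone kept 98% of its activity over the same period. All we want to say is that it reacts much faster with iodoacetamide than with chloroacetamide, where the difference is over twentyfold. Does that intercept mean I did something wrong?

No, nothing is wrong. Your intercept is only half a standard error from zero, so the data are entirely consistent with a line through the origin. A fitted line almost never hits zero exactly. Your buffer control also shows that spontaneous inactivation is negligible, and 8% variation between days cannot threaten a twentyfold difference.

For the figure, I would do the following:

1. Plot the observed rate constant against concentration, with a different symbol for each day. Leave the intercept free and give its value and standard error in the legend.
2. Report the slope as the second-order rate constant, using the mean and standard deviation of the three days. To convert from per millimolar per minute to per molar per second, multiply by 16.7.
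3. Show chloroacetamide on the same axes, or in a second panel if the concentration ranges differ greatly. State the pH and temperature, since both affect thiol reactivity.

You can then say that iodoacetamide inactivates GAPDH more than twenty times faster than chloroacetamide under your conditions, with no further experiments needed.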